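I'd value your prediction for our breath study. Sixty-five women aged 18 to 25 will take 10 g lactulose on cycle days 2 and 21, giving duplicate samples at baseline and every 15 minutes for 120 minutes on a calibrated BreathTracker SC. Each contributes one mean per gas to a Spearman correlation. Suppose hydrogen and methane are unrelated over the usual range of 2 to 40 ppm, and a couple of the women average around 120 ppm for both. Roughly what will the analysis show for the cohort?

My first thought is that you'll see little or no correlation, because the gases are unrelated in 63 of your 65 women. The two with both readings near 120 ppm give me pause, though. They sit far out in the top corner of the plot, and with Pearson's coefficient they could produce a value of roughly 0.7 by themselves.

But you're using Spearman, which sees only ranks. Those women become ranks 64 and 65 on both axes, exactly as they would at 41 ppm. How much can that contribute? If the other 63 have zero correlation, adding two matched top ranks lifts rho to about 0.09. Sampling scatter at this size is roughly 0.12 either way, and you need about 0.24 to reach two-sided significance at 0.05. So they give a small upward nudge, less than the ordinary noise.

I'd expect a rho near 0.1, plausibly anywhere from about −0.15 to 0.3, and most likely nonsignificant. Keep both women in. The analysis should show no convincing association between hydrogen and methane across the cohort.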